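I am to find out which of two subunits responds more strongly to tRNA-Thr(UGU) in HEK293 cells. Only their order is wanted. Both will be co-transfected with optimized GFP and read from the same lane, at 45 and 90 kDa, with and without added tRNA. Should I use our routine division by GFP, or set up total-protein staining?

Overlapping bands are no concern at such different sizes. What makes me pause is using a translated standard while altering translation, since a standard that increases makes every gain look smaller. This tRNA does lift optimized GFP in these cells, though the matching codon is nearly missing.

To reverse my ranking, however, the error would have to differ between subunits. They share a lane, and hence exactly the same GFP value. If GFP doubled, sixfold and fourfold gains would become threefold and twofold, still in order. Whatever GFP does cancels when I compare them.

Staining would add nothing to this answer. I will use the routine GFP ratios, compare the subunits within each transfection, and report which is more responsive.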